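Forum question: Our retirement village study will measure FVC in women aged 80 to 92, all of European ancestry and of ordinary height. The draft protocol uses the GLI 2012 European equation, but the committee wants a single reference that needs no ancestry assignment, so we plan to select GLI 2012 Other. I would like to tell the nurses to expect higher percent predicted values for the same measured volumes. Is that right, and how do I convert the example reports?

Best answer: Yes, the values will rise.

That expectation fails with a different reference, the pooled GLI 2023. It predicts slower late-life FVC decline than GLI 2012, and in women of average height its predicted FVC exceeds all four GLI 2012 groups after about age 78. Switching to it lowers percent predicted in such women, even those of European ancestry. This is possible because GLI 2023 is a refitted regression, which need not stay within the range of the earlier predictions.

You have chosen GLI 2012 Other, which is the average of the four group predictions. It keeps the 2012 age trajectory and stays within the group range, so no refitted curve enters your calculation. European is the highest of the four for FVC, which puts the average below it at 92 just as at 80. Dividing the same volume by a smaller prediction gives a larger percentage.

Multiply each example percentage by the European prediction divided by the Other prediction, and tell the nurses to expect higher values.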